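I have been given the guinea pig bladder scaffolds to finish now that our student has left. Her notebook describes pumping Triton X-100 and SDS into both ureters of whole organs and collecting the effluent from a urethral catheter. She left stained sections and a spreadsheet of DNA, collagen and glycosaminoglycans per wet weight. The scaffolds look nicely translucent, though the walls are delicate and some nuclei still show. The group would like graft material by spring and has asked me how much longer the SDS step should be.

Thin walls with lingering nuclei can arise when a bladder sits full of detergent. Fluid backs up behind the narrow urethra, and the likely, though unconfirmed, consequence is that stretch harms the matrix while freed DNA lingers and reattaches. In rats, filling means roughly two to three times more residual DNA and the loss of much of the collagen and glycosaminoglycan. More SDS under those conditions mostly costs matrix. My first change will therefore be to take off the apex so that the lumen empties freely. Graft patches do not need a closed organ anyway.

The settings I know are for rats and are not established for a larger bladder, so I will treat them only as a starting point.

I will collect the organs with both ureters, freeze them at −80°C for 24 hours or longer, and thaw them on the bench. After opening the apex, I will attach the ureters using 26-gauge needles if they fit, omit the catheter, and begin at 3 ml/min. The wall should stay slack. If it rounds up or liquid collects, the hole needs clearing or widening. Then come 6 hours in a flow of 1% Triton X-100, 1 hour of deionized water and 2 hours of 1% SDS, followed by a 24-hour deionized water rinse.

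To learn whether this carries over, I will set the new scaffolds beside native guinea pig bladder and the student's material, comparing DAPI staining, thickness, DNA, collagen and glycosaminoglycans. Success means no nuclear material in a wall that otherwise resembles native tissue. Only when drainage is reliable will I look for the minimum SDS time that removes nuclei.

Her spreadsheet also needs water fractions, because the 50 ng/mg DNA benchmark is for dry tissue. I will dry samples, divide the wet values by (1 − water fraction), and try nuclease if DNA stays high. An extract cytotoxicity test comes last, before any seeding or grafting.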